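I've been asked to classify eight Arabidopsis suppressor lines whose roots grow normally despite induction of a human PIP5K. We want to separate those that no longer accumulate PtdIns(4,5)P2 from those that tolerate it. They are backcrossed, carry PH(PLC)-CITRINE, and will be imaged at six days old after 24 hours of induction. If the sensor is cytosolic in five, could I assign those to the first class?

I'd be classifying by the absence of an indirect response. Whenever a signal needs something beyond the event itself, a blank can mean that either one failed. Yeast two-hybrid tests can miss a true binding pair this way, probably because one partner is destroyed too quickly to support the growth being scored.

My event is lipid accumulation, and the something extra is sensor binding. Tolerant lines, full of lipid, could land among the non-accumulators, and I'd hunt for the wrong sort of gene.

In fact, PH(PLC) can stay cytosolic in these roots even when the kinase produces a massive increase, for reasons still unresolved. So I could conclude nothing about those five.

I'll measure lipids in all eight, plus the unsuppressed line and the kinase-free parent, induced and mock-treated. That means at least three replicates, about 20 hours with ³²P-orthophosphate, and thin-layer chromatography. Suppressors whose PtdInsP2 fraction and PtdInsP2/PtdInsP ratio rise like the unsuppressed line's will be my candidates for tolerance. Departure of the PtdIns4P sensor PH(FAPP1) from the plasma membrane would support continued kinase activity, but the lipid measurements will decide the classes.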